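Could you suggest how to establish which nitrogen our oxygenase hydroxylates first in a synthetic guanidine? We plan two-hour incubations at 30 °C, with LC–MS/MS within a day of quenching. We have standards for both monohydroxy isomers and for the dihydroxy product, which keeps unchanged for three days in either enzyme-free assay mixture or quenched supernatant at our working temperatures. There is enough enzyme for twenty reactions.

Whenever samples wait, I ask whether their contents can go on changing, since later forms would then be overcounted. Cattle neutrophils, for instance, start dying within hours in refrigerated blood, so a delayed assay understates their viability. The concern in your field is that dihydroxyarginine can lose a hydroxyl without enzyme, creating an apparent intermediate that has to be checked by aging the sample.

But that requires decay during incubation or handling, and your product comfortably outlasts both. Use a conventional time course, sampling densely at the start and separating the isomers by diagnostic fragments. See which rises ahead of the dihydroxy product, then supply each as substrate to confirm which is carried onward.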